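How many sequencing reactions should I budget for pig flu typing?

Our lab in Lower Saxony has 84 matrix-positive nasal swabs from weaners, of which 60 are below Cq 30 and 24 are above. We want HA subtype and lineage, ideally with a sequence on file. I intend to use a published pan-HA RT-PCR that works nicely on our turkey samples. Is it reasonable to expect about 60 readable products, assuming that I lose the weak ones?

Best answer: With those primers you could end up with only a dozen or so. An assay established mainly on avian influenza may fail on European swine material even when RNA is plentiful and the target is short. Poor primer fit is the likely reason. Instead of shopping for another universal pair, give each swine lineage its own and combine them.

1. Download recent HA sequences from your region. Make separate alignments for H3 and for the avian-like, human-like and pandemic H1 lineages.
2. From each, choose a pair giving about 180–230 bases across the cleavage site. Keep degeneracy low and match the 3′ ends closely. If a site fits badly, choose another.
3. Put all eight primers in a single one-step RT-PCR, each at 0.2 µM.
4. Hold at 48°C for 30 minutes, then 94°C for 2 minutes. Cycle 45 times through 94°C for 30 seconds, 55°C for 30 seconds and 68°C for 40 seconds. End with 2 minutes at 68°C. Adjust the enzyme-specific steps for your kit.
5. Purify the bands from a gel, sequence them and compare with lineage references. The fragment is too short for fine clades.

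A working budget is 90% of your stronger swabs plus a sixth of the weaker ones, so 54 + 4, or just under 60. There is little evidence behind those fractions, so try a few samples of each lineage and recalculate. When a strong sample gives no HA band, try another segment, such as neuraminidase. If that amplifies, inspect your HA primer sites before rerunning anything.

If you can do without sequences, begin with lineage-specific multiplex RT-qPCR, which can type swabs into the mid-30s and reveal minority lineages. It occasionally misses even abundant virus with mismatched primer and probe sites. Sequence those samples, update the assay, and run a subset both ways to confirm agreement.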